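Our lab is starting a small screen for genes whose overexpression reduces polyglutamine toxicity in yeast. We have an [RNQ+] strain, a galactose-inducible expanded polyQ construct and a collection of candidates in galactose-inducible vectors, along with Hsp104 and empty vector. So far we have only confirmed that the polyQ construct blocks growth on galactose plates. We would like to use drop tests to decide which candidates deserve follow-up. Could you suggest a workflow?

Build the screen around inducing the cultures overnight before you spot them. If cells first meet galactose on the plate, polyQ can aggregate before a candidate has time to work, and true suppressors may yield only scattered colonies.

1. Transform everything afresh from the same stock, and grow independent clones in selective lactate at 30°C.
2. Grow a portion of each overnight in selective 2% galactose, and maintain the rest in lactate.
3. Plate density-matched tenfold dilutions from both on selective galactose and glucose. Expect polyQ killing to weaken some induced cultures on glucose.
4. Select candidates whose induced cultures repeatedly give uniform growth above induced empty vector.
5. Record colony numbers from the lactate cultures too. A consistent excess over vector supports a hit and probably reflects gradual Rnq1 seed loss.
6. Validate by retransformation, a polyQ expression check and Rnq1 fractionation.

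The evidence behind this schedule is limited, so run the controls first. Adjust the induction until Hsp104 rescues evenly while vector is still inhibited, and avoid prolonged passaging, which can weaken the prion even in controls.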